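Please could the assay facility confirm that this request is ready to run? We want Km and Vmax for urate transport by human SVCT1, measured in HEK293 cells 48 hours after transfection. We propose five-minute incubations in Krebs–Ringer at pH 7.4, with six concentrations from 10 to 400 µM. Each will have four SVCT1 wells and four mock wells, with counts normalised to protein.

Endogenous urate uptake would be the usual objection, but you have mock wells at every concentration.

What concerns us is that the range seems to be set by what the customary buffer will dissolve. Well below saturation, data define a slope and leave affinity and capacity entangled. Researchers often put up with this because a better solvent condition looks ruinous in theory, even though its effect has never been tested on their system.

Your highest point is about a quarter of the roughly 1.5 mM Km found under alkaline conditions, so you risk a nearly straight line. Raising the pH to 10 would dissolve more urate. An estimate based on its second pKa and cell stress would warn you off, predicting a loss of about 60%, and you would forfeit the informative part of the curve.

That large loss does not occur with SVCT1 over five minutes. Uptake is about equal at the two pH values, although the reason is unknown and modest changes remain possible. We suggest amending the request to begin with 10 µM labelled urate at pH 7.4 and pH 10, with sodium matched and 20 mM CAPS in the alkaline buffer. We will check linearity and cell integrity, and estimate the ratio of mock-subtracted clearances with a confidence interval.

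A substantial change would mean staying neutral and reporting clearance alone. With a ratio near one, we will run the whole series at pH 10 up to 1.5 mM and report constants for that pH, flagging Km as poorly constrained if it lies near the top concentration.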